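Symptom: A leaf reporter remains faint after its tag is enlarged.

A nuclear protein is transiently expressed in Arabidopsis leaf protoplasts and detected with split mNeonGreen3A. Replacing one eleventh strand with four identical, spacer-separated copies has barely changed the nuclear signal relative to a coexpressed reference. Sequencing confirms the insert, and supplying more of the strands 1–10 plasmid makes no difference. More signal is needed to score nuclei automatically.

Rebuild the array from strands truncated after residue 13. This removes a dispensable aspartate and two methionines, the latter predicted to help repeats clump together, which extra partner does not reliably overcome. Give the truncated units one or two terminal aspartates, and make each version with either the original phenylalanine 12 or tyrosine. Leave the spacers and nuclear protein in place. Screen the four-copy versions against your existing construct, as one-copy tests can miss this failure. Clumping remains a hypothesis, so confirm the benefit in protoplasts and examine the brightest for aggregates.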